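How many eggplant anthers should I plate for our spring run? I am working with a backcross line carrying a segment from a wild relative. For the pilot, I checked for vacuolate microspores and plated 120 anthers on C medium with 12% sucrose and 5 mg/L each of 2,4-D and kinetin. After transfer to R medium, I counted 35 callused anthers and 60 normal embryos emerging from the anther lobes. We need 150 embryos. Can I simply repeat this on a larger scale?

**Best answer:** Yes, keep your medium and scale up. Divide the target by the number of normal embryos per plated anther. Your yield is 60/120 = 0.5, so you need 150/0.5 = 300 anthers, plus some spare for contamination.

The time to hesitate is when correctly staged anthers give only callus on C medium. Some eggplant genotypes do that, and plating more is unlikely to help. For those, you would first test auxin-free, half-strength MS with 1.5% sucrose and 2 mg/L zeatin riboside, which can give direct embryos within a month. Your 60 normal embryos show that this line responds well to C medium. Callus on some anthers does not change that, so you have no reason to switch.

Use the same bud stage and donor conditions as in the pilot, and leave abnormal and albino structures out of your counts. Expect to lose over half of the embryos before acclimatisation is complete. Check the survivors by flow cytometry, and confirm their microspore origin with markers that are heterozygous in the donor.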